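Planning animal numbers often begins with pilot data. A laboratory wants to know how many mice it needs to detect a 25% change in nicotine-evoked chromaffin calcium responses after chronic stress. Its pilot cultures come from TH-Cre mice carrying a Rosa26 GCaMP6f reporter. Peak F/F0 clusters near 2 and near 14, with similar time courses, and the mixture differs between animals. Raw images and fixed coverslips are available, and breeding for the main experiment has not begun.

A sample size calculation needs a mean and variance that reflect calcium responses. Here, both may largely reflect labeling. TH-Cre can drive patchy expression even from Rosa26, and barely fluorescent cells can give ratios roughly sevenfold smaller with normal kinetics. Pooling them inflates the variance, and a chance excess in one treatment group could mimic a stress effect.

The proposed explanation is that cellular autofluorescence remains in the denominator:

Observed F/F0 = 1 + (R − 1) × G/(G + A).

Here R is the true fold change, G is resting indicator fluorescence and A is autofluorescence. Expression drops out only when G is much larger than A.

1. Subtract cell-free background and plot every cell's peak ratio against its baseline, using recordings with identical settings.
2. Measure time to peak, half-width, noise and bleaching. Suspect weak expression when small responders are dim, noisy and fading but normally timed. Suspect elevated resting calcium when they are bright. Investigate physiology when baselines match or kinetics differ.
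3. Stain for GFP and tyrosine hydroxylase, and estimate A from reporter-negative cells. These checks matter because the evidence is slim and the mechanism untested. Ionomycin offers no shortcut, since A also biases F0/Fmax.
4. Set a cutoff on baseline brightness, never on response size. Report counts, amplitudes and kinetics for each class separately, without equating low ratios with low calcium entry.
5. Examine labeling in several animals before breeding. TH-Cre may label as few as a tenth of chromaffin cells, whereas Sox10-Cre can label nearly all, with more consistent responses. Sox10-Cre also targets glia, so verify identity in slices.
6. Calculate each mouse's mean from its bright cells. For 80% power at a two-sided 5% level, allow approximately 16s²/d² mice per group, where s is the standard deviation between mice and d is 25% of their mean. Update s if the driver changes.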